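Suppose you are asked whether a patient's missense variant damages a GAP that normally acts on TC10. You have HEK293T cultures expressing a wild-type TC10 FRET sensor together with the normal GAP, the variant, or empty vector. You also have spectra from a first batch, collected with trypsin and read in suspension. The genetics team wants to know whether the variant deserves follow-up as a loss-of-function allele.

To see a loss of function, you must first be able to see the function. A GAP lowers activity, so the sensor has to start high. In attached cells this one sits near its ceiling, but trypsinizing can send it to the floor without any added GAP. A working protein and a broken one then look alike, however carefully you matched the tubes.

So leave the cells where they grew. Use coated, clear-bottomed wells and read from below at about 48 hours. Excite near 433 nm, subtract a sensor-free blank, and divide the 527 nm emission by the 475 nm emission to get R.

With active and inactive mutant sensors prepared identically, calculate (R − R_inactive)/(R_active − R_inactive). You want empty vector near one and the normal GAP clearly lower. Otherwise, you can say nothing about the variant. If those controls pass, compare the alleles at similar expression across three or more independent transfections.

Had the gene encoded a GEF, you would want those detached cells, because their signal has room to rise. The evidence covers one sensor in one line, so compare both preparations whenever you change either.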